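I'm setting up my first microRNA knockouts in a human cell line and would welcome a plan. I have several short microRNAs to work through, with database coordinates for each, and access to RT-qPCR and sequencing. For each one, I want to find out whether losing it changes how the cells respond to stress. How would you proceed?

Most people would cut at the hg38 coordinates and accept a clean genotype as a knockout. However, hg38 leaves out most ribosomal DNA, whose transcribed repeats match miR-1275 and miR-4466, both annotated on chromosome 6. Those transcripts could simply be paused or rapidly degraded, and deleting the annotated gene is enough to remove miR-1275's RT-qPCR signal from MCF-7 cells. Different groups get different answers, so let your own line decide.

First, search each mature sequence against the complete hs1 assembly. One full-length match plus locus-specific precursor reads justifies an ordinary deletion. For multiple matches, realign raw reads with rRNA filtering off and multimappers kept. Only reads extending past the shared sequence distinguish the candidates.

Above all, measure the mature RNA after every deletion. Compare parental cells with at least two sequence-verified clones lacking all annotated copies, using RT-qPCR with a spike-in and target-free blank. Where plenty survives, sequence small RNAs down to 16 nucleotides and test the other candidates. Where a clear parental signal drops to the blank, begin your stress experiments.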